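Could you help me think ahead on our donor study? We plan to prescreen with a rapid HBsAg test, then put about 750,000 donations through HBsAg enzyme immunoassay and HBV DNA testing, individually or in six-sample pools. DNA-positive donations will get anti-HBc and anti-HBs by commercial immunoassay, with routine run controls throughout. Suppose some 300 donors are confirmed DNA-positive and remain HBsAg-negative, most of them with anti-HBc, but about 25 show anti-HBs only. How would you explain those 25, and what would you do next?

My first thought is that anti-HBs alone usually means vaccination, but vaccine contains no viral DNA, so these donors need a further explanation. Vaccine antibody can contain an infection without entirely preventing it, leaving low viraemia, undetectable HBsAg and an anti-HBc response that is delayed or absent. Anti-HBc can also fade long after natural infection.

Could the DNA be spurious? Just 25 false results among 750,000 donations would do it, which is easy to imagine for initial reactivity. These donors are confirmed, though, so provided confirmation used a separate aliquot, I doubt that it explains many.

Could the assay be missing anti-HBc? Run controls don't establish sensitivity to weak antibody, and 25 of 300 is about 8%. A second assay might reclassify a few borderline donors, but I wouldn't expect most to change, and they would still be infected.

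The uncertainty that matters more is timing. One donation cannot separate an early breakthrough infection, with anti-HBc still to come, from persistent occult carriage. At about one per 30,000 donations, these cases are rare enough for recent infections to contribute.

I would therefore read the 25 as mostly real, low-level HBV infections in people with anti-HBs, many probably vaccinated, comprising some persistent occult infections and some transient breakthroughs. I would withhold their donations, defer them, obtain vaccination, immunoglobulin and exposure histories, and test archived samples. Then I would recall them at roughly one, three and six months for sensitive individual DNA testing, HBsAg, quantitative anti-HBs, ALT, and total and IgM anti-HBc, including a second manufacturer's assay. Surface gene sequencing would show any escape variants. New anti-HBc would indicate recent infection, while persistent or intermittent DNA without it would support anti-HBc-negative occult carriage. One negative follow-up DNA result would not establish clearance at these levels.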